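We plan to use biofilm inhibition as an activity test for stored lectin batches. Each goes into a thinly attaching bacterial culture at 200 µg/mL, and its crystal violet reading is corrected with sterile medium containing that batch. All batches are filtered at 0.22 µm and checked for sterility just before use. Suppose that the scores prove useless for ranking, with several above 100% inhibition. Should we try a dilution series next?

Contaminated blanks would be most people's first thought, but your sterility checks make that unlikely.

Look instead at where the correction comes from: a well that lacks the living part of the sample. Whenever that part can lessen the background, such a correction removes too much. Your score passes 100% precisely when the sterile lectin well is darker than the treated culture, and a background can't exceed the total that supposedly contains it. You could end up ranking batches by how well they stain an empty well, and passing inactive ones. Dilution alone wouldn't tell you.

Added protein can retain more crystal violet without bacteria than with them, so subtracting it can manufacture inhibition. It probably coats the plastic, and bacteria may degrade it or compete for space, though this is untested.

Before diluting, plot four raw groups from each plate: cultures and sterile medium, each with lectin and with buffer. Blank both cultures on sterile medium with buffer, and compare them across independent experiments. List each batch's sterile staining separately as interference, and don't cap scores at 100%. If treated and buffer cultures match, record no detectable change in staining, and count viable attached cells before adopting this as an activity test.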